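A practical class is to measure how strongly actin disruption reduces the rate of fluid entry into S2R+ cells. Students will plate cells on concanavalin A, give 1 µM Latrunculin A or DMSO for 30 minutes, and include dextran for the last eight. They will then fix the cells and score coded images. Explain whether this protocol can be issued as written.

Model answer. It asks a single accumulated total to report a speed. Any total is the balance of gains and losses, and a treatment that restricts losses will make gains seem larger than they are. Chromatin offers a comparison. A peak of the histone H3.3 is commonly read as brisk exchange, but at some boundaries in fly cells exchange is actually slower than nearby. The variant may simply be staying longer.

In the practical, endocytosis supplies the gains and fluid release causes the losses. Controls will give back more of their dye than treated cells, so students will underestimate the inhibition or miss it entirely.

The protocol therefore needs revising. These cells return about two fifths of preloaded dextran to the medium in five minutes, and Latrunculin A suppresses this as well as uptake. The entry defect, greater than 50% at one minute, fades with longer labelling. Students should add 1–2 mg/mL dextran for only the final minute of treatment, and improve detection if the signal is dim. Another group should load untreated cells for two hours, wash them, and compare the fraction remaining in drug and DMSO at closely spaced times during a five-minute chase.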